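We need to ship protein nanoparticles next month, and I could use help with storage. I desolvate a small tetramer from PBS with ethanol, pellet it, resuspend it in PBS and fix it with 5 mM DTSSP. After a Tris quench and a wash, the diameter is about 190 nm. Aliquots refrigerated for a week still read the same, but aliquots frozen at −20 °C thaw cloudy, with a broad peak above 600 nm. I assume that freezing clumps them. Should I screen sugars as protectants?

Freezing is the likely cause, and a sugar screen is the sensible response. With oversized particles of this kind, I would ask whether DTSSP was in the mixture during ethanol addition, since it can then increase their size as they form. You add it after resuspension, and your particles leave the preparation at the size you want. Keep that recipe and work on storage.

1. Make a fresh batch, and record its diameter, polydispersity and protein concentration as the reference.
2. Exchange half into 10 mM HEPES, pH 7.4, and leave half in PBS. Sodium phosphate can become markedly more acidic on freezing, and salt concentrates between the ice crystals. Check that the exchange itself leaves the size unchanged.
3. Divide each half among no sugar, 5% and 10% sucrose, and 5% and 10% trehalose, all by weight per volume. Keep the particle concentration, fill volume and tube type constant.
4. Snap-freeze three aliquots of each formulation and store them at −80 °C. Keep a matching aliquot at 4 °C, and put a sugar-free PBS aliquot at −20 °C to reproduce the original problem.
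5. After a week, thaw them quickly in room-temperature water and mix gently. Avoid sonication, which could hide the clumping you are trying to measure.
6. Dilute all samples into the same buffer for light scattering. Enter the correct viscosity for any remaining sugar, or the calculated diameters will be too high.
7. Give each sample a brief, slow spin and assay the protein still suspended. A good diameter means little if most of the material has settled out.
8. Select the lowest sugar concentration that preserves size and recovery, then confirm it on an independent batch held in sealed packaging on dry ice for the expected transit time.

Since your refrigerated aliquots hold for a week, overnight delivery on cold packs is also worth testing.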